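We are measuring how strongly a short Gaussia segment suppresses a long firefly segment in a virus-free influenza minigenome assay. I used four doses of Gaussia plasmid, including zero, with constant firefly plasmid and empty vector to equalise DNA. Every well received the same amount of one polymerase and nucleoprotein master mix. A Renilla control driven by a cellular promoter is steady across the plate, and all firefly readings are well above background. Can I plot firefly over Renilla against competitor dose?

Plotting a normalised signal is the usual approach, and its weakness is that a ratio can conceal changes in its denominator. In competition assays, that matters when polymerase is raised without nucleoprotein, which can depress the single-reporter reference and mimic relief. Your support plasmids are identical in every well, so that cause is absent, and your Renilla is steady. Go ahead and divide firefly by Renilla, express each value relative to the zero-competitor mean, and plot the replicates against dose. Read a decline as suppression. You need no additional support plasmid conditions.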